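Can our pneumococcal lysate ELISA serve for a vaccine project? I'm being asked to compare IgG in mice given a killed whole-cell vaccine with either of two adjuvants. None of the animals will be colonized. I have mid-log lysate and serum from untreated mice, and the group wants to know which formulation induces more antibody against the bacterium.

I know that sera from colonized mice and adult carriers generally read low on broth lysate and higher on biofilm lysate at the same protein concentration, given a coating strain that forms good biofilms. What accounts for that? The likely answer is that biofilm growth in the nose elicits antibodies to proteins scarce in broth, though the greater age of biofilm cultures might explain it instead. I needn't resolve that to choose my plates.

The effect isn't established for vaccination, so I'll check before relying on one coating. I'll grow TIGR4, a strong biofilm former, both as a 24-hour biofilm and in broth to an optical density of 0.3–0.5. After matching detergent lysis, each goes into separate wells at 2 µg/mL. Then I'll titrate a few sera per adjuvant on both, beside the untreated serum.

If biofilm lysate improves the signal over that control or shifts the difference between adjuvants, the main comparison gets both coatings. Otherwise, I'll proceed with broth lysate.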